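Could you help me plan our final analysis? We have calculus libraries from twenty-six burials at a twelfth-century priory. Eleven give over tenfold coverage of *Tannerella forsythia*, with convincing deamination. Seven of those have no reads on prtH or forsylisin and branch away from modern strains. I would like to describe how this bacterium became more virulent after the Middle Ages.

Written up now, your paper could mistake two species for one evolving lineage. Those seven may contain *Candidatus* Tannerella abscondita, a sister species that maps to your reference and lacks both genes. Absences alone cannot identify it, so assemble and bin each sample de novo. Cluster the good bins with ancient and modern genomes from across *Tannerella* at 95% average nucleotide identity, and check that the clusters form clades. Only afterward should you pick references and compare SNPs and genes within species. Expect genuine medieval *T. forsythia* to include carriers of both genes.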